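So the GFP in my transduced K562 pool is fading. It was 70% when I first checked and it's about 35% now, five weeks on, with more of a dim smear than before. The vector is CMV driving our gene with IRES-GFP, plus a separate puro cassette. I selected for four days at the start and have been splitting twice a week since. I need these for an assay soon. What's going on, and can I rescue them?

Most likely the CMV promoter is being silenced, which is common in blood cell lines such as K562 and fits the growing dim smear. Cells expressing less of your gene may also be outgrowing the rest, and four days of puro may have left some untransduced survivors. You can probably rescue enough for the assay, and sorting is the best way.

Freeze a few vials now, then do the following:

- If you have an early frozen vial, thaw it, since it may be good enough as it is.
- Sort the brightest 20 to 30% of GFP-positive cells, let them recover for three to five days, and assay within about two weeks. Bank some immediately, because they will probably drift again.
- Put a portion back into puro at your kill-curve dose, typically 1 to 2 µg/mL, alongside parental cells. If many die and GFP rebounds, reselection may be enough. If they survive but stay dim, it won't help, because the separate cassette can remain active while CMV is off.

To confirm silencing, treat a spare well with 1 to 2 mM sodium butyrate for 24 hours, with parental cells as a control. GFP returning in the negative cells supports silencing, although no response doesn't exclude it. Don't use treated cells for the assay, as butyrate pushes K562 to differentiate. If you have a GFP-only control pool that has stayed bright, suspect a growth cost from your gene.

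Without a sorter, I'd transduce fresh cells, select for five to seven days and use them straight away, which takes about two weeks. Either way, check your protein near assay day, since IRES-GFP is only a proxy.

For a lasting line, switch to EF1α and link puro to your gene through a 2A peptide or IRES, keeping selection on. If the gene slows growth, use a doxycycline-inducible vector.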